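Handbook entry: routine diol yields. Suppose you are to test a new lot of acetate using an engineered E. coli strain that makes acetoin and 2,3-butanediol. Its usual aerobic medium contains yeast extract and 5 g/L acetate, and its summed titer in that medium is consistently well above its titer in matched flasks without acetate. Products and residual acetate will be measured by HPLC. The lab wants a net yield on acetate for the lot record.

Use the usual medium for this job. A change is needed when yeast extract supplies practically all the product, as it does in an E. coli diol producer lacking ldhA, adhE, pta and frdA. That strain belongs in defined medium with 5 g/L acetate, vitamins and one starting dose of 0.88 g/L aspartate. Here acetate clearly raises the titer, which is exactly what justifies keeping the extract.

1. Prepare one batch of base medium and divide it in two. Yeast extract varies between batches, so both halves must come from the same preparation.

2. Add the new acetate to one half at 5 g/L, and match the other half in volume and pH. This makes the acetate addition the only intended difference.

3. Inoculate three flasks of each from one preculture, at equal density. Replicates show how much of a difference could be ordinary scatter.

4. Use the same flask type, fill volume, temperature and shaking speed throughout, because oxygen supply affects growth and product formation.

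5. Sample at inoculation and at the usual harvest time. Remove the cells promptly so that metabolism stops, then measure acetate and both products against standards.

6. Add acetoin and 2,3-butanediol for each flask. Cells interconvert them, so either alone can misrepresent production.

7. Subtract the mean total without acetate from the mean total with it. This removes the product that the rest of the medium supports.

8. Divide that net titer by the mean fall in acetate concentration, with both in g/L. Use the amount consumed because some acetate may remain at harvest.

9. Enter both titers, their spread and the net yield in the lot record, so that others can follow the calculation. Keep the yeast extract medium as the standard for this assay.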